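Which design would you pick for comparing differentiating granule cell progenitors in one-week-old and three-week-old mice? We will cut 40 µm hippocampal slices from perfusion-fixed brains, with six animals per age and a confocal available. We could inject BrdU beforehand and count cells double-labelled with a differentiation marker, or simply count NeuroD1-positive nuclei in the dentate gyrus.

Best answer. Using one marker to represent a developmental stage invites the question of whether it still means that in your preparation. It can fail when tissue lives on outside the animal and its RNA is measured in bulk. In cultured postnatal slices, NeuroD1 mRNA can look unchanged for two weeks as granule cell production falls about 90%, while DCX and Hes5 decline.

Your slices, though, come from brains fixed in place. They have no time in culture, and you are scoring individual cells as they were in vivo, where NeuroD1 is an established marker.

Take the second option, since you don't need birth dates. Sample sections systematically through the dentate gyrus, count nuclei stereologically while blind to age, and treat each mouse as one replicate.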